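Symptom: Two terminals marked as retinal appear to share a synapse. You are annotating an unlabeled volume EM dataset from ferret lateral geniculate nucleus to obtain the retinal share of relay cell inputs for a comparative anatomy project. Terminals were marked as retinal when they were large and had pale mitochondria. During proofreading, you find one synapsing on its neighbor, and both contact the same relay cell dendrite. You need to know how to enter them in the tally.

Likely cause: The recipient is probably an F2 bouton, a terminal formed by an interneuron dendrite, and the three profiles make a triad. F2 boutons can match retinal terminals in both bulk and mitochondrial shade, while their flattened vesicles and symmetric synapses may be beyond your resolution. Others may have entered the tally unnoticed, so review the full set.

Remedy:

1. Rescore boutons of all sizes through adjacent sections, recording mitochondria as pale, dark, ambiguous or absent. A size requirement loses small retinal terminals. Where mitochondria are absent, look in the parent axon and keep the bouton in the denominator.
2. Spend most of your effort going over the whole membrane of every pale or ambiguous bouton. If it receives a synapse in addition to making one, enter it as F2, however retinal it looks.
3. Follow each remaining candidate toward its source. A dendrite with presynaptic sites marks it as an interneuron terminal. An axon with pale mitochondria along its length supports a retinal assignment. Enter truncated or doubtful cases as unresolved.
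4. Calculate R/N and (R+U)/N, where R counts candidates that passed, U counts unresolved ones and N counts all boutons. These bracket the putative retinal share for classification uncertainty alone. Also give the number of pale boutons that were F2.
5. Separate the results by branch order and dendrite type. Expect the largest revision on dendrites with triads.

Confirm the fix: Look through the triads again for any retinal entry that still receives a synapse from another. The evidence for this resemblance comes from limited mouse material, and labs do not all agree, so apply no mouse correction factor to ferret. Instead, have someone score confirmed interneuron terminals without knowing their identity, and see how often they look retinal in your preparation.

If you cannot complete the review, report the number of boutons with pale mitochondria, call them putatively retinal, and say that interneuron dendritic terminals may be among them.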